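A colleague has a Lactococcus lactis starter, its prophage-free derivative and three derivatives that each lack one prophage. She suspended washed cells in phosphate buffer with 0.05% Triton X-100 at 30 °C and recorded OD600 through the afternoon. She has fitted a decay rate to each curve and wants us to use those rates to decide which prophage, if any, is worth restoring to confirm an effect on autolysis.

Curves like these arise when the cells' own hydrolases break down the wall and the suspension clears. Triton speeds this up by permeabilizing the membrane, which can also remove any strain difference that depends on the membrane. Her rates could therefore match even if one prophage matters. Simply omitting Triton may not help, because lysis at 30 °C can then be too weak to separate strains.

Before building anything, she should compare the parent and fully cured strain at 30 and 37 °C, each with and without 0.05% Triton, using at least three independent cultures apiece. Detergent-free buffer at 37 °C deserves the closest attention, since warmth increases lysis without detergent damage. She should calculate 100 × (1 − ODt/OD0) from blank-corrected readings, judge each gap against culture variation and repeat on another day.

She can then run the single deletions in whichever condition separates that pair, and restore the prophage whose loss mimics full curing. The masking pattern is known from only one strain family, so her own four conditions should settle the choice.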